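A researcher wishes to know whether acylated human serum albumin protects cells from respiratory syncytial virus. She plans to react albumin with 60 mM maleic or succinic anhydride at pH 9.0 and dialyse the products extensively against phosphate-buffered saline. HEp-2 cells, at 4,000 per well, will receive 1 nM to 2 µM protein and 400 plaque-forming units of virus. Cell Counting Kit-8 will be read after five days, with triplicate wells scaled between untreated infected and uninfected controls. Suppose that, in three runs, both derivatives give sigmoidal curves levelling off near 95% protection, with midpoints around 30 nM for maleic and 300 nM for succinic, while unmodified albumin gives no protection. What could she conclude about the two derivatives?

If this conclusion turned out wrong despite good controls, where would I look? The plate has no uninfected cells given modified protein, so it cannot directly show what the derivatives do to the cells themselves.

Toxicity is my first thought, but it would lower the viability signal and hide protection. Both curves level off near 95% of the uninfected control, leaving little room for appreciable harm at effective concentrations. Residual anhydride hydrolyses rapidly, and extensive dialysis removes the resulting acids. Toxicity is therefore a poor explanation for either the rescue or the tenfold separation.

Could the derivatives instead inflate the signal by stimulating metabolism or reducing the dye? They would have to compensate for nearly all the virus-induced loss, and both would have to stop by coincidence just below the healthy-cell value. That seems unlikely at nanomolar protein concentrations, particularly when unmodified albumin does nothing. Preventing viral damage explains the shared plateau much more simply, and it is plausible for strongly anionic proteins, given that RSV attaches to HEp-2 cells through heparan sulphate.

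I would conclude that both derivatives protect HEp-2 cells almost completely from RSV-induced loss of viability, and that acylation confers this activity. The maleylated preparation is about ten times more potent, with an EC50 near 30 nM against 300 nM, while maximal protection is similar. This describes the preparations as made. It does not establish which step of infection is blocked, or whether the potency gap reflects the acyl group itself or the extent of modification.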